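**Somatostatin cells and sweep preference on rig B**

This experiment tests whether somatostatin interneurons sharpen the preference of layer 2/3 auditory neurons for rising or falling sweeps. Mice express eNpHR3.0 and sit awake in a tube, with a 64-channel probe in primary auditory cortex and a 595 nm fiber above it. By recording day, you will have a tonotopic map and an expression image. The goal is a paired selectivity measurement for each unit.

Stop raising the light as soon as spontaneous firing clearly increases. Pursuing complete silencing can eliminate auditory responses and cause irreversible bursting, compromising interleaved controls too.

1. Before illumination, record sustained spontaneous activity and reference responses. Bursting already present may indicate surgical damage.
2. Work upward from dim, brief pulses without sound. Accept a 25–100% increase over light-off firing. Although 1–3 mW/mm² at the surface may suffice, firing is what tells you suppression strength.
3. At that intensity, interleave trials using sweeps of 5–40 octaves/s, where cortex appears to contribute most. Illuminate from 500 ms before sound until 300 ms after it ends.
4. Subtract each condition's 200 ms presound baseline, because light raises it. Zero any negatives and compare |U − D|/(U + D), with U and D the upward and downward responses.
5. Recheck light-off rate, burstiness, and responses after step 2 and at the end. Lasting disruption has no known threshold and labs report differing outcomes, so verify stability yourself. A persistent shift makes a null inconclusive.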